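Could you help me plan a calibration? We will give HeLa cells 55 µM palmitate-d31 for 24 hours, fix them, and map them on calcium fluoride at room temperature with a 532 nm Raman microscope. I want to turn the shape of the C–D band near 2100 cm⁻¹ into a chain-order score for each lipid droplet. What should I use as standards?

Overlap with protein signals is the usual fear, but your band lies in a region where cells contribute almost nothing.

The harder matter is that something made on the bench must represent a physical state inside a cell. Shared ingredients don't guarantee shared packing, and if no standard packs as the sample does, a fit still returns its least bad answer.

You might naturally dry down palmitic acid-d31 with oleic acid. Those mixtures change shape with ratio, yet fail to reproduce the narrow, low-wavenumber band of palmitate-loaded droplets, probably because the acids mix incompletely. Keeping only the liquid, oleic-rich ones would score your ordered droplets as too fluid.

What works, although droplets are mostly neutral lipid, is a pair of phospholipids. Mix DPPC-d62 and unlabeled DOPC in chloroform at DOPC/DPPC-d62 ratios of 0 to 8, in steps of 0.5. Dry spots on calcium fluoride and confirm that about ten positions on each agree at room temperature. Interpolate between the normalized spectra, and fit your cells with a background term. This series covers nearly the whole cellular range, with your droplets close to pure DPPC-d62. Report any that peak below that standard as out of range.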